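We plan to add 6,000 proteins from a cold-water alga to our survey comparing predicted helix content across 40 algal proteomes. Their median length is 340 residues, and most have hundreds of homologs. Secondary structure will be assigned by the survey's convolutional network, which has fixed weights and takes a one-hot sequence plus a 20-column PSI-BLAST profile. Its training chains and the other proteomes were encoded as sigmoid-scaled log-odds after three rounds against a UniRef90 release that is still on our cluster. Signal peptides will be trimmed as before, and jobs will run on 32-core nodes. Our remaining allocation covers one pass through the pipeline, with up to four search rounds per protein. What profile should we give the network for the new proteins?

The network's weights are fixed, so it interprets each profile value according to the encoding it learned. That encoding was sigmoid-scaled log-odds from three PSI-BLAST rounds against a particular UniRef90 release. The other proteomes were treated identically, and you still have the database.

The tempting change is to spend the fourth round. Most of your proteins have hundreds of homologs, so their profiles should be well determined after three. Another round would add roughly a third to the search cost, probably for very little accuracy, while admitting more distant and occasionally unrelated sequences. A newer database would likewise offer modest gains while changing the inputs for this species alone.

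Compare that gain with what your survey measures. Six thousand proteins of around 340 residues give about two million positions. Even counting only proteins as independent, a spread of twenty percentage points in helix content gives a standard error near a quarter of a point. Random prediction errors therefore largely average away. A systematic shift of even half a point from a changed procedure would not, and could masquerade as cold adaptation.

Does the alga itself demand different treatment? Cold adaptation may shift amino acid composition modestly, but the abundant homologs show that searching still works. The minority with few relatives will have weaker profiles, as such proteins do in the other proteomes, and extra rounds cannot help a search that has already converged. The lengths are ordinary, signal peptide trimming matches, and the core count affects speed without materially changing the profiles. Your allocation covers three rounds comfortably.

Give the network the same profile as before, using three PSI-BLAST rounds against the original UniRef90 release, with the same search settings, column order and sigmoid scaling of the log-odds. I am highly confident in this choice. Before launching, rerun a handful of previously surveyed proteins and confirm that their encoded profiles match the stored ones.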